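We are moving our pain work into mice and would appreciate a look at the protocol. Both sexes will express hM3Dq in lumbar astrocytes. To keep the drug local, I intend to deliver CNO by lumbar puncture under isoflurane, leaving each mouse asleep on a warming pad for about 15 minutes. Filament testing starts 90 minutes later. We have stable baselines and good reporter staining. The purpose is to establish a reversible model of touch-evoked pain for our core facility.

The most important change is to have the mice awake and moving when CNO arrives. In male rats, Gq activation of spinal astrocytes seems to strengthen pain synapses only if low-threshold touch input arrives in the first minutes. Otherwise those synapses weaken. Your warming-pad interval could thus erase the phenotype, although the mice are alert for testing.

This is an extrapolation. It has not been established for mice, intrathecal delivery or very brief anesthesia, and females may lack the synaptic depression. I would run the following pilot, analyzing the sexes separately.

1. Begin with intraperitoneal dosing in habituated, awake mice. The rat dose is 3 mg/kg, but establish your own. For local delivery, implant a catheter days beforehand and pilot awake infusion.
2. Return each mouse to free movement straight away. Keep handling constant and film at least the first 15 minutes.
3. If you want to evaluate anesthetized dosing, run it beside the awake arm using the same route, ideally through an implanted line to minimize touch. Both arms need control-vector mice given CNO. Anesthetizing everyone equally would only risk losing the effect everywhere.
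4. Apply the filaments at roughly 1.5, 4.5, 24 and 48 hours.
5. Subtract each animal's baseline. Within each arm, subtract the average control change from the average hM3Dq change, then compare those differences. Use their variability to size the full experiment.

If mice resemble rats, the awake arm will become sensitive and recover in about two days. The anesthetized arm will stay near baseline throughout, and I would not expect analgesia.

Should an arm show nothing, check its receptor expression and confirm that the awake positive control worked. For further support, stain separate animals for c-Fos at 90 minutes. Anesthetized dosing should shift labeling toward Pax2-positive inhibitory neurons and away from presumed excitatory ones. Adopt only a protocol that lowers thresholds in your own mice.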